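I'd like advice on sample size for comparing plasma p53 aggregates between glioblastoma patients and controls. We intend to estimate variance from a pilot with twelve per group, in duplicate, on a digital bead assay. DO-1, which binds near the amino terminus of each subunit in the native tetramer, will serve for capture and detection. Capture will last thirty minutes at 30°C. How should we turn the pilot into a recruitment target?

Your calculation will inherit whatever the assay counts, and yours counts anything displaying one epitope at least twice. When a protein's working form does that, normal material can add a background that replicates cannot remove.

With DO-1 in both positions, controls read high, probably from native dimers and tetramers. Your pilot would suggest a feeble effect, and you would recruit excessively or give up.

Use the pilot to settle the detector first. DO-1 capture with biotinylated PAb240, against an epitope revealed by unfolding, separates these groups far better. Collect all twenty-four plasmas identically and test both detectors at 0.3 µg/mL. Don't substitute a test on recombinant aggregates, where DO-1 misleadingly wins. Select the pair that distinguishes patients and holds controls near the blank, then calculate recruitment from that pair's group difference and between-person variance.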